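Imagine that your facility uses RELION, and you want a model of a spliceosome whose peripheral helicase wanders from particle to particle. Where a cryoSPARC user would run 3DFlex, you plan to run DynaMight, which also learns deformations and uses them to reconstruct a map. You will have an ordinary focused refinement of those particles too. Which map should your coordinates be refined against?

Most of you would take whichever has the better masked Fourier shell correlation. But with 3DFlex, that curve can look perfectly healthy while the unmasked half-maps show false agreement at high resolution. The algorithm seems to overfit background noise. Does DynaMight do likewise? It may or may not, so ask your own data.

Draw four curves, right out to Nyquist: tightly masked and unmasked, for each reconstruction. You are looking for a shelf or upturn that belongs only to the unmasked, deformation-corrected curve. Note where it starts, and then compare the helicase density, because an affected map can still show moving parts much better.

Say the shelf starts at 4.5 Å and the helicase is resolved to 8 Å. Filter that map to 9 Å and fit just the helicase, starting from a known structure. Build the remainder into the focused map, and refine everything against the focused map. That gets the job done, though I wouldn't swear it beats refining against the flexible one.

And if neither unmasked curve misbehaves, take the map with the better density.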